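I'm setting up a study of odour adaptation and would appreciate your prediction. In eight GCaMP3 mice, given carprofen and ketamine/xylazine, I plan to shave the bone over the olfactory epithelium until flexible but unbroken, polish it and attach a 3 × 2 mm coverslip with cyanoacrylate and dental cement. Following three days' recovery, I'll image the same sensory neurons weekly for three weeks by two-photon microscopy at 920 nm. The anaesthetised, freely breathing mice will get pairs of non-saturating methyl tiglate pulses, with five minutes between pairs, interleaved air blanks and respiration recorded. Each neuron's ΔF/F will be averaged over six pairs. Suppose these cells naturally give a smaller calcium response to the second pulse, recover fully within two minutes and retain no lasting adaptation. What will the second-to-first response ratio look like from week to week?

Let's put our timescales side by side. Recovery takes at most two minutes and we allow five, so every pair starts fresh. GCaMP3 decays in roughly a second, while the neuron's calcium and the lingering odour may take several seconds to clear. If the pulses are closer than that, we need to account for the first response's tail, but a fixed interval would give a similar offset each week. Six pairs take about 30 minutes, or nearer an hour with blanks, so we may need an anaesthetic top-up. Breathing should change little within a pair, and our respiration trace will reveal exceptions.

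Next, could the window deteriorate over three weeks? Some clouding or bone regrowth is possible, but the bone is unbroken and sealed under glass, which limits inflammation and protects the surface. Suppose we lost a substantial 30% of the signal. Both pulses and their baseline would dim together, leaving the ratio essentially unchanged, though noisier. To shift it, we would need responses close to the noise floor or enough tissue damage to alter adaptation itself. Neither is likely with an intact window and stable first responses.

We might also run out of neurons, since these cells turn over. Their lifetimes are roughly one to several months, compared with our two to three weeks of tracking. We should therefore expect to lose a minority, perhaps a few tenths, while identifying the survivors from vessels and neighbouring cells. That reduces our sample without pushing the survivors' ratios in any particular direction.

We should see a ratio below one that stays about the same from week to week, with no cumulative decline. A neuron giving, say, 0.7 in the first session should give roughly 0.7 in later ones, even if its absolute brightness varies. The actual value will depend on the cell, pulse strength and interval.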